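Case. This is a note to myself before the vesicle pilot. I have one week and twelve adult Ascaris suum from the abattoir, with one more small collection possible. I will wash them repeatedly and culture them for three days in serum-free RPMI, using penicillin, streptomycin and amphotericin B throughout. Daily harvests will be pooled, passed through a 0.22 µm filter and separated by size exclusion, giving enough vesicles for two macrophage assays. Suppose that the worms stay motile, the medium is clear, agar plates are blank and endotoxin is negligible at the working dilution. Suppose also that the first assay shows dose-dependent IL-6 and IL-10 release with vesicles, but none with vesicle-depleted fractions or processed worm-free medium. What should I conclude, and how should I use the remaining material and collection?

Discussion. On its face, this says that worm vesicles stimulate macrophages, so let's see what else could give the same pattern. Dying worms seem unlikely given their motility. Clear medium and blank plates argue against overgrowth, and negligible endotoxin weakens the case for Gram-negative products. Those checks only see organisms that cloud medium, grow on routine agar or make LPS, though, and abattoir worms are far from sterile. What would my drugs leave behind? Amphotericin is aimed at fungi and penicillin at cell walls, so a wall-less bacterium faces little besides streptomycin, which mycoplasmas often tolerate. They are also invisible to all three checks. Being tiny and deformable, they can cross the filter and leave the column with the vesicles, carrying lipoproteins that provoke macrophage cytokines.

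Now look at the controls again. Depleting vesicles would remove mycoplasma too, and medium that never held a worm would never have been inoculated. Every observation fits either worm vesicles or this passenger. That is a credible risk of unknown size, so I cannot assign the activity to the worms yet, and repeating the assay on the same pool would add little.

I will test an aliquot of that pool by mycoplasma PCR now and save the rest. I will book the last collection at once, adding ciprofloxacin at 10 µg/mL for washing and 5 µg/mL throughout the three-day culture, and pool only daily harvests that are PCR-negative. Running those vesicles beside the saved ones at equal particle counts will show whether the response survives without detectable mycoplasma. Work on mechanism waits for that result.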